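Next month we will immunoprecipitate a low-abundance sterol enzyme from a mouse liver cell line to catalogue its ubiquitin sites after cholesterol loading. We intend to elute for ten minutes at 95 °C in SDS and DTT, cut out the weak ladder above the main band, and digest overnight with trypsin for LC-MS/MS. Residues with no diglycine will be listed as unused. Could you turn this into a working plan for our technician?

The most useful change is to elute in SDS at room temperature and leave out DTT, substituting TCEP if required. Ubiquitin can attach through cysteine thioesters, which DTT cleaves, or through serine esters, which are partly lost in ten minutes at 95 °C. Both linkages are identifiable on abundant E2 after brief boiling and in-gel digestion, but a weak ladder leaves little margin.

Have your technician begin with two standards, wild-type UbcH5c for the thioester and C85S for the ester. Charge each at 0.5–10 μM for 30 minutes at 37 °C with 0.028 μM E1 and 0.2 μM ubiquitin. The buffer is 50 mM Tris-HCl pH 7.5, 50 mM NaCl, 5 mM MgSO4 and 5 mM ATP. Omit ATP from the controls.

Next, run heated and unheated portions of the standards and enzyme side by side. Any weakening rules out boiling, and the ladder for MS stays unheated regardless.

Digest the slices overnight using 10 ng/μL trypsin in 50 mM ammonium bicarbonate with 5% acetonitrile, then extract in 50% acetonitrile with 5% formic acid. Do not use iodoacetamide, as two adducts match the diglycine mass. Request a search for +114.0429 Da on lysine, cysteine, serine and threonine that includes triply and quadruply charged peptides. Require cysteine localisation for the wild-type standard.

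Proceed if standards and enzyme yield sites, and troubleshoot if the standards do not. If only the enzyme is blank, the mildly alkaline digest may still be costing you esters. Compare three hours with Arg-C Ultra and Lys-C at pH 5 and 37 °C, though a gain for diglycine has yet to be shown.

For remaining gaps, SILAC-label the cells, digest the light ladder and heavy unmodified band separately, combine them, and normalise across the enzyme. Mutate candidates in depleted peptides and look for a recovering ratio. In the catalogue, list those residues as implicated, and replace "unused" with "not detected".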